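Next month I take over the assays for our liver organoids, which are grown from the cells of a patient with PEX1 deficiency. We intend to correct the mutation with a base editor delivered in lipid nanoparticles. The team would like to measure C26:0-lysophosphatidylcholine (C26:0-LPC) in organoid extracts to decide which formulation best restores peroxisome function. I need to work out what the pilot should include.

The signal arises because faulty peroxisomes let C26:0 accumulate, and cells build it into many lipids. The LPC assay sees one of them, whereas total C26:0 counts them all. The two can part company. In Pex1-G844D mice edited at birth, the liver total nearly normalizes by four months and liver C26:0-LPC does not fall. That finding belongs to mice, so I need to test the marker in our human cultures before ranking anything with it.

I will grow edited, vehicle-treated and healthy organoids for equal times in one medium. From each culture I will measure corrected alleles, fat staining, total C26:0 and C26:0-LPC. Phytanic acid is worth adding if the medium supplies it.

Should nothing recover, the pilot is inconclusive, and I will revisit uptake, editing and harvest time. Should the LPC drop with the other abnormalities, it can be our screen. Should it alone remain high, I will have a discrepancy without an explanation, and I will record it and choose the formulation on the other readouts.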